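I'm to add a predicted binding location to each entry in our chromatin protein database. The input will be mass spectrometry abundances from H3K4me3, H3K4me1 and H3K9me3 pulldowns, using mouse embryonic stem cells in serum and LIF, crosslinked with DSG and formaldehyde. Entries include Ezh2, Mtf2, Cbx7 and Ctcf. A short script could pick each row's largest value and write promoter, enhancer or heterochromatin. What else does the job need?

First I'll tag Polycomb subunits by identity, so that none gets an automatic enhancer label. In these cells PRC2 sits at promoters yet scores marginally higher with H3K4me1 than with H3K4me3, so my script would publish the wrong location. Ezh2 matching Mtf2 wouldn't confirm anything, as they share a complex.

I'll also store every H3K4me3/H3K4me1 ratio. Clear H3K4me3 wins can stand. All near ties, and any PRC2 entry favouring H3K4me1, get looked up in ChIP-seq. Where that settles the location I'll enter it, and otherwise the field will read "ambiguous".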